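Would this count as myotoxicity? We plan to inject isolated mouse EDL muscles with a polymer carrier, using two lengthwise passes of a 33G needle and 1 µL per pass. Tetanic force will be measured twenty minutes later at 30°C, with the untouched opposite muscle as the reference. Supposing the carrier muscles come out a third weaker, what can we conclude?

Best answer: Your groups differ in being pierced as well as in being dosed. When a tissue works through long continuous units, a thin track can cost far more than its width implies, probably because each unit it crosses fails as a whole. Here those units are muscle fibers, and their loss would be blamed on the polymer.

In isolated rat EDL, two lengthwise 30G passes remove roughly 30% of maximal specific force even with nothing injected, and 20 µL of saline adds nothing detectable. Your muscle and needle are both smaller, so this is grounds for suspicion only, but you couldn't yet claim toxicity.

Run untreated, needle-only, vehicle and carrier groups, matching handling times and keeping all passes identical. Test at 100–200 Hz, since twitches can miss the injury. Needle-only against untreated gives the puncture cost, and vehicle against needle-only gives the fluid cost. Attribute to the carrier only a shortfall below vehicle.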